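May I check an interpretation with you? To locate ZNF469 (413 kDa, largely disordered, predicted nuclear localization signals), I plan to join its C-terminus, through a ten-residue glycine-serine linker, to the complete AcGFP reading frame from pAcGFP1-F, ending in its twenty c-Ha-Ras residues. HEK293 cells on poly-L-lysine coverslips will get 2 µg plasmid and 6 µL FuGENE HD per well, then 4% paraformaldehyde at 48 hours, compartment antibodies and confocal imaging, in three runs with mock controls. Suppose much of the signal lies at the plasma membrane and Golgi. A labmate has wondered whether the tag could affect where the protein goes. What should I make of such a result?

Suppose all three runs agree, the mocks are blank and the compartment antibodies work, yet the assigned location is wrong. Those controls establish that the fluorescence comes from the construct and identify where it lies. They cannot show whether the construct carries a targeting signal absent from native ZNF469.

AcGFP itself is an unlikely culprit. It is essentially monomeric, small beside a 413 kDa protein and attached by a flexible linker. Overexpressing a disordered protein might produce puncta, but would not readily explain selective labelling of the plasma membrane and Golgi.

The twenty c-Ha-Ras residues are another matter. The F in pAcGFP1-F denotes farnesylation, and the vector is designed as a membrane marker. Its tail ends in the CAAX motif CVLS, which is farnesylated, and contains two nearby cysteines that are palmitoylated. These modifications are sufficient to send an attached protein to the Golgi and plasma membrane. The planned fusion leaves this signal at the extreme C-terminus, exactly where it functions, and membrane anchoring can retain a protein despite its nuclear localization signals. Any cleavage product containing GFP and the tail would go to the same places. The labmate's concern is therefore very likely to apply, and the tail could account for the entire pattern.

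The result should be read as Ras-tail targeting, and would provide no evidence that native ZNF469 resides at those membranes or is excluded from the nucleus. The construct should be rebuilt with a stop codon before the Ras sequence, or with ordinary AcGFP from a vector such as pAcGFP1-N1. AcGFP-F alone should reproduce the membrane pattern, while changing the fusion's CAAX cysteine to serine should abolish it. A nuclear location for the corrected fusion is plausible but needs testing, ideally with a blot confirming full-length protein and agreement from a small epitope tag or validated endogenous staining.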